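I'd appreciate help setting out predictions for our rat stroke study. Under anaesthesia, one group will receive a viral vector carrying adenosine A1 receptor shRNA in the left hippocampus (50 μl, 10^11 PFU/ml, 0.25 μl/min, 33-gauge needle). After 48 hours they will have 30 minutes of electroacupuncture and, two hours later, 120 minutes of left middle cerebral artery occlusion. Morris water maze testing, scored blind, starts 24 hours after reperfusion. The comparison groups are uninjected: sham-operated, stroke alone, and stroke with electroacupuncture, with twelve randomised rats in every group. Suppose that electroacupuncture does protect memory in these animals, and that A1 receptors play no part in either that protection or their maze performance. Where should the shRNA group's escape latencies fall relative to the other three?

Let's start with the logic. If A1 receptors are irrelevant, knocking them down should leave electroacupuncture's benefit intact. We would draw sham with the shortest latencies, stroke alone with the longest, and both electroacupuncture groups together in between. But that assumes the injection is harmless, and only one group gets it.

So let's put the volume beside the target. One rat hippocampus occupies roughly 40 to 50 μl, and a usual injection is about 1 to 3 μl per site. We are infusing approximately the volume of the whole structure. The fine needle and slow rate help, but over those 200 minutes we should still expect tissue distension, reflux and spill into the ventricles. We are also delivering 5 × 10^9 PFU, a heavy load likely to cause inflammation that is still active at the stroke two days later and at testing the day after.

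Would that be enough to matter? Rats can partly compensate for damage to one hippocampus, and mild inflammation can even precondition against ischaemia. Here, though, we have a probably substantial injury to a structure the maze depends on, followed by a severe stroke on the same side, with almost no recovery time. It only has to cost as much as electroacupuncture's partial rescue to erase the benefit, and that is quite plausible.

We should therefore predict that the shRNA group will be slower than sham and slower than stroke with electroacupuncture, probably near stroke alone and possibly worse. That would look like A1-dependent protection even though we have assumed there is none. To make the comparison interpretable, we should cut the volume to a few microlitres, use a tolerated dose, and give a matched scrambled-shRNA vector to stroke groups with and without electroacupuncture. We should also check hippocampal histology, knockdown and swim speed.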